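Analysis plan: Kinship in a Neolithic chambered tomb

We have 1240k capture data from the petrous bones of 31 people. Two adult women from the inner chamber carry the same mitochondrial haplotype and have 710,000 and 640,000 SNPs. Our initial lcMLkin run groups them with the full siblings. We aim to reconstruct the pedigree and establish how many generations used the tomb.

Before assigning any generations, we will examine sharing along the chromosomes of every first-degree pair, including those that fit comfortably. An inflated k0, the estimated unshared fraction, can make a well-covered mother and daughter cluster as sisters. The frequency of this error is not established.

Genomes above roughly 500,000 SNPs will undergo individual GLIMPSE imputation and ancIBD analysis. We will plot number against summed length for segments exceeding 12 cM. Near-complete sharing in few segments will indicate parenthood, and more fragmented sharing over about three quarters will indicate siblings.

We will also map pseudo-haploid mismatch rates, enlarging 1 Mb windows until their standard error is well under a quarter of the unrelated baseline, b. Parenthood predicts a steady 0.75b, whereas siblings move among 0.5b, 0.75b and b. Secure pairs of comparable coverage will serve as references.

Concordant results will supersede k0, and other pairs will remain unspecified first-degree relatives. Additional relatives will determine direction where possible. The finished pedigree will be checked against all pairwise sharing and runs of homozygosity.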